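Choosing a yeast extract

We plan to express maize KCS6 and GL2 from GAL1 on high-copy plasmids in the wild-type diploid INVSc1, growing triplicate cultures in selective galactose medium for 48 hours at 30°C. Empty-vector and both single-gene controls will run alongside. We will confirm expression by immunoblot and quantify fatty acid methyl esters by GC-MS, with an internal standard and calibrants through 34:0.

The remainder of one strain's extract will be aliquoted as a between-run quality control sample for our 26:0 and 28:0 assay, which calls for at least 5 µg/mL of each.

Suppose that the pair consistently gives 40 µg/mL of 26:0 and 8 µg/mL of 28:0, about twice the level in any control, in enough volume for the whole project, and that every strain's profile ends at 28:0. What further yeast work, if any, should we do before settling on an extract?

At 40 µg/mL of 26:0 and 8 µg/mL of 28:0, the extract from the pair clears your minimum by eightfold and 1.6-fold, and you have enough for the whole project. The best control would give about 20 and 4 µg/mL, so it would fall short on 28:0.

Yeast makes 26:0 and a little 28:0 with its own elongases, and the GC-MS cannot tell those molecules from any made by KCS6. The doubling could therefore reflect maize enzyme activity, a boost to the native pathway, or both. That would matter if you were claiming a mechanism for GL2, and it might justify an elongase mutant host. A quality control sample only needs to contain the right compounds at reproducible levels, and 28:0 behaves identically in your assay whichever enzyme made it.

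Could the peaks be something else, or be overestimated? With mass spectra, calibrants spanning both analytes and an internal standard, there is little reason to suspect so. A contaminant from solvents or plasticware should also turn up about equally in the controls, so it would not readily explain a consistent rise with the pair.

The profiles ending at 28:0 are no obstacle either. Your calibrants through 34:0 show that the instrument can see longer esters, although traces could still lie below detection. You might have hoped for longer products from KCS6 with GL2, but your assay does not call for them, and finding out why they are missing would not change which extract you pick. Likewise, variation in plasmid copy number or galactose induction would matter mainly if you had to remake the material, and you already have all you need.

I would do no further yeast work, and on those numbers I am confident about that. Choose the KCS6 plus GL2 extract and aliquot it as planned.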